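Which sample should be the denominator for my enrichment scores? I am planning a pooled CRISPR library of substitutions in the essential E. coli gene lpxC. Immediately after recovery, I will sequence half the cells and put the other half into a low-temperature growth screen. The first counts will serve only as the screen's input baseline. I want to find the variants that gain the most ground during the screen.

Best answer: Counts taken after recovery come from whichever edited cells are present then, including some that would disappear with continued growth. That matters when detection is read as tolerance, where the usual precaution is about 15 more generations of passaging before making calls.

Your counts have a different job. The cells go directly into the screen, so this sample records exactly what entered it. A separately passaged pool would describe a different population. Use the post-recovery sample as planned, and score each variant as log2(output frequency/input frequency).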